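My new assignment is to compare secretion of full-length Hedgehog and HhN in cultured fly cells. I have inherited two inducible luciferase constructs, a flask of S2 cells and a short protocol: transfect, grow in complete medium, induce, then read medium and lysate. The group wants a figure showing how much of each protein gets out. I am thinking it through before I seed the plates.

A Hedgehog lysate reading counts uncleaved precursor along with mature protein, and the balance depends on cholesterol supply. Cleavage uses cholesterol, these cells make none, and serum may not keep up with overexpression. Following the protocol as written, I could mistake precursor in the endoplasmic reticulum for protein held by its anchor.

So I'll put water-dispersible cholesterol into both sets of cultures after transfection, allow five days before inducing, and keep it present until harvest. My starting point is 1×, meaning 4 µL of 250× concentrate per mL. A pilot from zero through 0.5×, 1× and 2×, plus carrier alone, will show what our serum needs. I want the lowest harmless dose at which the blot's processed fraction, f = processed/(processed + precursor), flattens out.

If supply was the problem, cleavage and the medium/lysate ratio should improve for full-length Hedgehog, with no secretion gain for HhN. My figure will show dose and f beside the ratios. I won't label the remaining gap as anchor strength, since the constructs also differ in trafficking.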